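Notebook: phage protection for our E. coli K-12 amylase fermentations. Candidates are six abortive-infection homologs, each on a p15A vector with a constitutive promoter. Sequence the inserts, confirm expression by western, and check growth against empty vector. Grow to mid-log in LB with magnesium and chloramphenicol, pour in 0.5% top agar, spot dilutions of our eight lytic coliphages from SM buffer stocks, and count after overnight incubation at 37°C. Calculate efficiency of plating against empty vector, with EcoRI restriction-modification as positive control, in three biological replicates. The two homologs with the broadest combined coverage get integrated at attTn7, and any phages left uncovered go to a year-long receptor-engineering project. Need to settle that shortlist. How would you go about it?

Abortive infection sacrifices the infected cell to limit phage output, so the question is whether plaque counts capture the protection a fermenter needs. Sequencing, westerns and growth checks cover faulty or toxic constructs. Magnesium supports adsorption, and chloramphenicol should matter little to resistant cells with a matched empty vector.

Concentrated spots can clear a protected lawn because every infected cell dies, but counting discrete plaques at higher dilutions largely handles that. A harder problem is that a homolog may sharply reduce burst size while still allowing nearly every phage to form a tiny plaque. Efficiency of plating would then be near one, although slower spread might save a lightly contaminated batch. EcoRI would not reveal this blind spot, because restriction lowers plaque numbers directly. A useful homolog could be discarded, and a controllable phage sent into a year of receptor engineering.

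The opposite error arises at integration. Moving from roughly ten or more p15A copies to one attTn7 site is likely to lower expression, so a phage covered in the screen might overcome the final strain.

The screen should therefore run with two additions. First, challenge all six homologs and empty vector with each phage in liquid production medium at low multiplicity, roughly 0.001 to 0.01, and choose the pair by culture survival and final phage titer alongside the plate counts. Second, repeat that challenge on the integrated strain before assigning any phage to receptor engineering. It is uncertain whether these particular homologs will be misranked, but the risk is substantial enough that plaque counts alone should not settle the shortlist.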